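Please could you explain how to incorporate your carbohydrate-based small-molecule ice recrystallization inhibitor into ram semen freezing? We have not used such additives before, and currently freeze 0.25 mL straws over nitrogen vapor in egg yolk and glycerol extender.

Add the inhibitor to your existing extender, keeping the yolk, glycerol and freezing method unchanged initially. The best dose depends on the compound, so titrate at zero, a quarter, half and the full concentration on its product sheet.

Dissolve it in the buffer before adding yolk, then check pH, osmolality and that it stays dissolved at 5°C. Split each ejaculate across the doses, cool to 5°C over about two hours and equilibrate for two more. Freeze about 4 cm above nitrogen for 8 to 10 minutes, plunge, and thaw at 37°C for 30 seconds.

Using at least three rams, compare progressive motility and membrane and acrosome integrity at thawing and after two hours at 37°C, when hidden damage shows. Choose the lowest dose that consistently helps, and confirm fertility before routine use.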